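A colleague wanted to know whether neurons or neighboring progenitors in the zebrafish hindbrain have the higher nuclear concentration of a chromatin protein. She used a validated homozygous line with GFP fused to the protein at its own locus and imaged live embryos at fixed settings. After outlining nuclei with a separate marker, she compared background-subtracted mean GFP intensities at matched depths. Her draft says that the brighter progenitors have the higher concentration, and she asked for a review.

A hasty reading of brightness can put cell types in the wrong order when the signal comes from an antibody. Even an antibody that labels exactly the right cells may detect its target less efficiently in one type, possibly because fixation or binding partners hide the epitope. Such a ranking needs confirmation with an independent antibody.

Here, however, the signal comes from GFP fused to the endogenous protein in living embryos. Each molecule is made with its own label, and detection involves no antibody binding. There is no epitope access to differ between neurons and progenitors. Indeed, an endogenous tag is the sort of evidence one would seek if two antibodies disagreed. It also differs from a Cre reporter, whose brightness reflects a separate promoter.

Her usual analysis is appropriate, and no staining needs to be added. She should confirm that the images are unsaturated, calculate the progenitor-to-neuron intensity ratio in each embryo, and give a confidence interval with embryos as replicates. She can then report the relative nuclear concentration of the tagged protein.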